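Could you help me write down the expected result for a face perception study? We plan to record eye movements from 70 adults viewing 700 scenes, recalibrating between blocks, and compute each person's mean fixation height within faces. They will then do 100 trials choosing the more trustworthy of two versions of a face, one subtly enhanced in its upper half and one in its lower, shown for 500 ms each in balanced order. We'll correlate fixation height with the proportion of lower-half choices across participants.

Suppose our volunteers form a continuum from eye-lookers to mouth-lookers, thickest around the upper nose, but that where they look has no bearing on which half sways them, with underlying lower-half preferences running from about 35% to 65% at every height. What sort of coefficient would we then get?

I start from the supposition that lower-half preferences have the same spread and centre at every fixation height. That makes the population correlation zero, so what remains is how far a sample of 70 could stray from it.

Could a few extreme mouth-lookers with unusual preferences tilt the line? To produce a correlation of about 0.3 alone, one person would need to sit roughly five standard deviations out on both measures. Here fixation height is confined to the face and forms a continuum with a central peak, while preferences run only from about 35% to 65%. I see little room for that much leverage. Some skew towards the mouth wouldn't create an association between independent quantities either, so Pearson's coefficient should behave well.

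I also wonder about noise in the choices. With 100 trials, each person's proportion has a binomial standard error of about five percentage points. That is appreciable beside a true standard deviation of roughly seven to nine points, and it would shrink a real correlation by perhaps 15 to 20%. But it can't move a zero correlation systematically in either direction. Fixation height, averaged over 700 scenes with recalibration, should be precise.

So I would write down an expected coefficient of approximately zero, with a sampling standard deviation of about 0.12. Roughly two thirds of such studies would land between −0.12 and +0.12, and 95% between −0.24 and +0.24. The scatterplot should be a flat band centred near 50% lower-half choices, densest at upper-nose fixation heights.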